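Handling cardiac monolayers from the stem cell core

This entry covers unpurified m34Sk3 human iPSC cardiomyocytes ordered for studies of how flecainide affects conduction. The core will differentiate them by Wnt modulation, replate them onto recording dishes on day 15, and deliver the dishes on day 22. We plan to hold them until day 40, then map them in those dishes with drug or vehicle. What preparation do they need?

Mixed cultures form clustered, slowly and unevenly conducting sheets when they are replated on day 21 or later. These cultures have their only dissociation on day 15, within the window that gives uniform conduction, so the ordinary holding procedure applies.

1. Log the replating date on arrival. Drug and vehicle groups should share it, so that their handling is comparable.
2. Put the dishes in the incubator and feed them on the normal schedule. Carrying an intact dish between rooms on day 22 involves no dissociation.
3. Keep the sheets in those dishes until day 40. Their 25 days in place more than cover the 10 needed for recovery.
4. Have the core retain undissociated sister wells, which provide a reference of the same age.
5. Take baseline maps at 60 and 100 beats per minute. Continuous wavefronts and a response to each stimulus show that a sheet is fit for dosing.
6. Apply flecainide or vehicle, and complete the day 40 measurements as planned.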